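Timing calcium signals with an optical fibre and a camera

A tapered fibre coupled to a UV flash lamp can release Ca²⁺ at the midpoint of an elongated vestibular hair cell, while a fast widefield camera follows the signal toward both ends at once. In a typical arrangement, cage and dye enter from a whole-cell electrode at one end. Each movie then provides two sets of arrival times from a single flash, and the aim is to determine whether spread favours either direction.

Introduce the cage and indicator as AM esters, and make this measurement with no electrode attached. Sharing a flash does not make the two paths equivalent when one ends at a steady source of unphotolyzed chelator. That source probably drains the nearby signal, so delay and false directionality can appear with any optics. The explanation rests on limited evidence, and can be checked by examining cells with and without an electrode.

For young rodent tissue, bring NP-EGTA AM and Fluo-4 AM from 4 mM in DMSO to 20 µM apiece in DMEM plus 250 µM sulfinpyrazone, immediately before use. Allow 40 minutes at 37°C, follow with three L-15 rinses, and record at once at room temperature. Use the weakest flash detectable at both ends. Because neighbouring cells also load, switch to confocal detection if their background intrudes.

Normalize each pixel as (F − F₀)/F₀, with F₀ its resting mean. On each side, the gradient of distance against half-rise time estimates speed. Pool only responses of comparable size from the same incubation.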